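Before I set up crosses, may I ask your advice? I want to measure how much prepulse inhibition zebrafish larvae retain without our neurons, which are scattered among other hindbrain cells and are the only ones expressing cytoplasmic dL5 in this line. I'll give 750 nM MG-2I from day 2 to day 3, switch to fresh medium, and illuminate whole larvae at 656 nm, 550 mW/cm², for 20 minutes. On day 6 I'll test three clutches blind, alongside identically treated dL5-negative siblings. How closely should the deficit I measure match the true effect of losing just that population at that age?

Let's put the two groups side by side. Both get MG-2I, handling and 660 J/cm² of red light. That could warm the dish, but bulk heating should be the same in both, and free MG-2I is a very poor photosensitizer. Unless larvae are injured enough to stop startling reliably, those effects should cancel, particularly after three days of recovery.

What won't cancel is damage to neighbours, because only dL5-positive larvae generate appreciable singlet oxygen. With scattered targets, killing even one surrounding layer of cells would matter. However, singlet oxygen survives for a few microseconds at most and travels roughly 100 to 200 nm, against cell bodies about 5 µm across. We are making it in the cytoplasm, so nearly all is spent inside the target. More light increases the amount without extending that range, and substantial bystander killing is unlikely.

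We also need the population to be absent at testing. Many survivors or replacements would shrink the deficit. However, a day of loading, tight dye binding and this generous light dose in a small, translucent larva favour thorough ablation. New neurons would have to differentiate and rebuild much of the circuit within three days to conceal the loss, which is less likely than minor replenishment.

We should therefore expect the measured deficit to match the effect of losing those neurons closely, with the remaining prepulse inhibition mainly reflecting what the rest of the circuit can support. Go ahead with the crosses, and confirm cell loss in a few larvae on day 6.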